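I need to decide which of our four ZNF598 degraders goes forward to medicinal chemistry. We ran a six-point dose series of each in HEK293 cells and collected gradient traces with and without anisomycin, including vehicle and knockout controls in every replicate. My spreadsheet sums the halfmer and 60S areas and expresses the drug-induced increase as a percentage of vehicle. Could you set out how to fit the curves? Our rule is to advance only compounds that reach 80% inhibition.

Rebuild the response column before fitting, because your current score could reject a fully effective compound. Anisomycin-induced halfmers persist without ZNF598. If they stay constant and make up half your signal, even perfect inhibition plateaus near 50%.

Go back to the traces and integrate polysomes, 60S and 80S, each divided by total ribosomal absorbance. Losing ZNF598 should keep polysomes higher and both 60S and 80S lower under stress. Put halfmers in their own column, outside the score.

At every dose, obtain Δ by subtracting the matched unstressed fraction from the anisomycin fraction. Convert it to inhibition using 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout). Within each biological replicate, average the readouts whose control gap comfortably exceeds noise. Fit these averages against log concentration, apply your 80% rule to the plateaus, and rank the survivors by potency.

The composite has not been validated for acute degradation or HEK293 cells. Before committing, check that the three readouts agree, that unstressed profiles hold steady, and that your leading compound has no effect in the knockout.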